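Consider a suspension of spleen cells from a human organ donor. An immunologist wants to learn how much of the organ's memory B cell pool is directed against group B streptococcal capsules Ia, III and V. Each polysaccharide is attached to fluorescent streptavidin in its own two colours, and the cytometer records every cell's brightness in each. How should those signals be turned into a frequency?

Ordinarily, double-positive B cells are called specific, but this excludes only binding to a dye. In each colour,

signal = antigen-receptor binding + Siglec binding + label background.

A decoy detects the third term. The second apparently arises from capsular sialic acid, so it follows both colours, misses the decoy and occurs on B cells that no dump removes. It must be reduced before staining: pre-block with 10 µg/mL anti-Siglec-9. Because all three capsules share that sugar, count only cells showing exactly their assigned pair. Evidence is sparse, so check that blocking reduces multi-serotype binders relative to an unblocked aliquot.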